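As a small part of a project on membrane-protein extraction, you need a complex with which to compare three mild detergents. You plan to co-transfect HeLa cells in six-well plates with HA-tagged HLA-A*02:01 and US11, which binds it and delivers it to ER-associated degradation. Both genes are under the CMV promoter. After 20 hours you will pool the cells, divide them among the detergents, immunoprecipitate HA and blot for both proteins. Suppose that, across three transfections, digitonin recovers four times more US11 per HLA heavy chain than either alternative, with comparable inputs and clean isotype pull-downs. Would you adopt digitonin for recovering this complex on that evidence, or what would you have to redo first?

My first worry is that US11 destroys the very protein I am pulling on. With both genes driven by CMV, heavy chain could be scarce at 20 hours, and what survives might come disproportionately from cells making little US11. That could have left me with nothing to measure, but I have quantifiable recovery of both proteins in three transfections. Because I pool before dividing, every detergent also starts with the same mixture of free and engaged heavy chain. A proteasome inhibitor would change that mixture without making the comparison fairer.

Could the ratio be high because its denominator is low? If digitonin extracted heavy chain poorly, a small, US11-rich fraction might look impressive while yielding little complex. Comparable inputs argue against that, and normalizing to precipitated heavy chain allows for ordinary differences in capture. Antibody chains run near both proteins, and US11 might stick to beads, but either artefact should also appear in the isotype lanes, which are clean.

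I also wonder whether digitonin merely leaves the two proteins in a shared patch of membrane, or lets them meet after lysis. An isotype control cannot exclude those possibilities, and they would matter if I were claiming a new interaction or measuring occupancy in living cells. Here the binding is established, and I only need conditions that recover it. It depends partly on contacts that detergents can disturb, so better preservation in digitonin is chemically reasonable. A fourfold advantage across independent transfections is also well beyond what I would attribute to ordinary blot variation.

I would adopt digitonin for recovering this complex, with nothing to redo first. I am confident that the comparison supports it as the best of the three detergents under these conditions.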